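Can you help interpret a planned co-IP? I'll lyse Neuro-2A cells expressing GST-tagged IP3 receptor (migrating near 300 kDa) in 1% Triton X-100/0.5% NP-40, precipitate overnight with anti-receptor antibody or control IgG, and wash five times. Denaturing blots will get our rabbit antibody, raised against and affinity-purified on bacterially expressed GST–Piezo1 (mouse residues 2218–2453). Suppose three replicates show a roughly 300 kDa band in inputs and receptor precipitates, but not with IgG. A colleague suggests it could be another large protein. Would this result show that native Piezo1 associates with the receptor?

Your colleague's suggestion needs a protein that runs near 300 kDa, precipitates specifically and binds your antibody. The GST-tagged receptor fits all three. A rabbit immunized with GST–Piezo1 will make antibodies against GST, and purification on the same fusion retains them. They should detect the tagged receptor in the input and, strongly, in its own precipitate, with nothing in the IgG lane. Piezo1 is itself roughly 290 kDa, so size won't distinguish them, and replicates would simply reproduce the artefact.

Deplete the antibody on immobilized GST and confirm that it no longer detects GST, or use a validated Piezo1 antibody made without that tag. Then repeat the co-IP alongside Piezo1-knockout cells expressing the same tagged receptor, where a true Piezo1 band should disappear.

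As planned, the result would not show an association, because you would expect the same pattern with no Piezo1 in the precipitate at all.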